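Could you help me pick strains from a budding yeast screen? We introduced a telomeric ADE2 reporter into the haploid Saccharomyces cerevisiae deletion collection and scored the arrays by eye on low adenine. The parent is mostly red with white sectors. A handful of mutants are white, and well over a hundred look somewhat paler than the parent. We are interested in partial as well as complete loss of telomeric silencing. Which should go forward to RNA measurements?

Colony colour reflects the formation and storage of a pigment as well as reporter expression, so a paler colony need not have weaker silencing. Growth without adenine asks more directly whether the reporter is active, and I would collect that readout before choosing.

With pericentromeric ade6+ in fission yeast, both readouts find strong defects about equally well, but intermediate growth can be several times richer in known silencing genes than intermediate colour. That evidence is narrow, and pigment effects are an unproven explanation, so your reporter needs its own comparison.

1. Pin the collection in quadruplicate onto synthetic medium lacking adenine but containing all other required supplements. Pin a copy with adenine to reveal sick strains.
2. Include the parent, a fully derepressed control and a mutant known to have a mild defect at your telomere.
3. Incubate at 30°C until the mild control separates from the parent. Your parent will show some growth because telomeric silencing variegates. If the two never separate, try a lighter inoculum before trusting the assay.
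4. Grade growth as 1 for strong, 2 for intermediate, 3 for just above the parent and 4 for parental.
5. Provisionally take every strain graded 1 or 2. Do not demand paleness or save slots for pale strains.
6. For each growth class and colour class, divide the number of known telomeric silencing genes by the number of strains. Look especially at the intermediate classes to see whether growth wins here. Extend the list if known genes continue into grade 3, and make sure mild ones are represented.
7. Confirm deletions by PCR in the hits and in known genes you missed.
8. Measure native subtelomeric transcripts by RT-qPCR. Retest negatives with URA3 at the same position to identify adenine-specific effects.

Very weak defects may still escape this screen.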